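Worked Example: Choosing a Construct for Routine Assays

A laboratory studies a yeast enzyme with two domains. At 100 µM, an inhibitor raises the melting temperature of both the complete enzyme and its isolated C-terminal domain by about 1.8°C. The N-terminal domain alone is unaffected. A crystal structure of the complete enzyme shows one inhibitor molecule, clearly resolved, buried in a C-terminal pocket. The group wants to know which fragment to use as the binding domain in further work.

Use the C-terminal domain. A shift of 1–2°C that disappears on truncation calls for caution when it is the only evidence of location, because a detergent sticking weakly to a hydrophobic domain can behave the same way. In that circumstance, one runs a concentration-matched detergent on every construct and requires independent evidence of saturation. Experience with that control is mixed across laboratories, and detergents can move the melting temperature either way, so anyone relying on it should check the direction and size on their own protein.

Here, however, the crystal structure already places a single inhibitor molecule in a defined pocket. The melting data need only agree with it, and they do. The modest shift is no objection, since specific ligands can give small shifts.

Proceed in the ordinary way. Melt replicates in matched buffer and DMSO, calculate ΔTm = Tm(inhibitor) − Tm(vehicle) for each construct, and report the values with their uncertainties alongside the structure. No further controls are needed to make the assignment.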